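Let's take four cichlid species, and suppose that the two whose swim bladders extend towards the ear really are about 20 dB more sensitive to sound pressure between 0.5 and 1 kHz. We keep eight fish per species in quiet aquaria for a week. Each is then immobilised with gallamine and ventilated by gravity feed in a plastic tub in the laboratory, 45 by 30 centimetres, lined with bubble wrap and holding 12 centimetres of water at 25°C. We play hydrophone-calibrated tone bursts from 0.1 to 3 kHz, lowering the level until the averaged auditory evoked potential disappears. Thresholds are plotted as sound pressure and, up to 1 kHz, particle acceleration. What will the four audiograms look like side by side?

Let's follow a fish into the tub. After a quiet week, it should have little residual noise-induced hearing loss. Gallamine stops its muscles while largely sparing auditory transmission, and flowing water keeps it oxygenated. Could handling deflate the bladder we care about? Cichlids have closed swim bladders, so they cannot spit out gas, resorption is slow, and 12 centimetres of water adds only about 1% to atmospheric pressure. The extensions should remain functional.

Next, our fish hears the room. Masking would raise the best thresholds first, compressing the species difference. But evoked potential thresholds are fairly high, roughly 75 to 85 dB re 1 µPa for sensitive fish. Allowing roughly 20 dB between noise spectrum level and masked threshold, we would need around 60 dB per one-hertz band to begin narrowing the gap, and around 80 to erase it. Building vibration lies mostly below 0.5 kHz, and gravity feed avoids pump noise. Slight compression is possible, but erasure is unlikely in a reasonably quiet room, which our hydrophone can confirm.

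So we should see four audiograms lying fairly close at 0.1 to 0.2 kHz, then separating into pairs. The species with extensions should sit about 20 dB lower at 0.5 to 1 kHz and probably respond to higher frequencies, with all four deteriorating towards 3 kHz. The gap should persist in the acceleration plots, because at a given frequency and position, we apply the same pressure-to-acceleration conversion to every fish.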